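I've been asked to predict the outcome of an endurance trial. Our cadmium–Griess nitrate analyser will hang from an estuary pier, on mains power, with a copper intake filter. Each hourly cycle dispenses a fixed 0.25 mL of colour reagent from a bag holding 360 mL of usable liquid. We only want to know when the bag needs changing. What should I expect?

The sample touches something that can dissolve into it just before a sensitive reaction. Such passengers can weaken the signal, much as leftover extraction solvent probably slows the enzyme used to measure oxidised glutathione. Here the passenger is copper, which can make estuarine nitrate read 20–90% low, apparently because Cu(I) destroys the diazonium intermediate on the way to the dye. Clean standards wouldn't show it.

That may well happen on our pier. To mislead me, though, it needs my answer to depend on how much colour forms. The pump dispenses the same volume however pale the product, and nobody is using the concentrations.

So I'll run the trial as planned, filter included. Twenty-four cycles use 6 mL daily, and I expect the bag to last 60 days.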